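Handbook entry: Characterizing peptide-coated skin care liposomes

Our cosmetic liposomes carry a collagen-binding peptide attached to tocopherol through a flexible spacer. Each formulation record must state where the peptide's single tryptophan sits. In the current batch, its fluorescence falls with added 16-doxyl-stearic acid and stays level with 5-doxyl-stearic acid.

Recording "bilayer core" could place the residue 1–2 nm too deep, because 16-doxyl probably bends up to reach surface tryptophans.

1. Enter "depth not determined," since buried residues usually respond to both probes.
2. Titrate acrylamide with and without liposomes, fitting unquenched over quenched intensity to 1 + Ksv[acrylamide]. Burial sharply lowers Ksv.
3. Compare both emission spectra, since burial usually shifts the peak blue.
4. Confirm binding with di-8-ANEPPS-labeled liposomes, because free peptide also appears exposed.
5. Record "surface" if bound peptide stays accessible without a blue shift.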